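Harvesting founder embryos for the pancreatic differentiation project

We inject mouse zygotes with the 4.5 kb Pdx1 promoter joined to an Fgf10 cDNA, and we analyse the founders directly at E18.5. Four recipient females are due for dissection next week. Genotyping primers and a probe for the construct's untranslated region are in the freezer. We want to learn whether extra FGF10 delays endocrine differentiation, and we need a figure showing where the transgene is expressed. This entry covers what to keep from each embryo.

Treat lung as an expected expression site and keep all five lobes. Collecting only the published Pdx1 domain misses it. Early lung weakly expresses PDX1, and FGF10 appears to preserve and expand cells that would otherwise switch the promoter off. Expect malformed lungs in about half of founders.

1. List foregut organs that respond to FGF10, using receptor expression and knockout phenotypes. These are where faint promoter activity could have lasting effects.
2. Stain their wild-type buds for PDX1, including E12.5 lung, with exposures that reveal weak signal. A blank E18.5 section cannot exclude earlier activity.
3. Dissect before birth, because affected pups can die perinatally. Keep lung, pancreas, stomach, duodenum and any other candidates from every founder. Note enlarged lobes and widely spaced terminal branches.
4. Label and process the left, cranial, middle, caudal and accessory lobes separately. Sometimes only one is abnormal, so a single piece can give a false negative.
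5. Run transgene-specific RT-PCR and in situ hybridization, since secreted protein spreads beyond its source. Section at several levels to catch small expressing clusters.
6. Take negative controls from nontransgenic littermates. A transgenic lobe that looks normal is a useful comparison, but it may have been exposed earlier.
7. Count affected independent founders, because recurrence implicates the construct over the integration site. At frequency p, the chance of at least one case among n founders is 1 − (1 − p)^n, or about 97% for five at one half.
8. Co-stain for FGF10 and PDX1. Persistent PDX1 in abnormal lobes supports retention of an early population.

The mechanism is inferred from staining, and repressor elements missing from the fragment may contribute. The frequency rests on limited evidence and refers to visible malformation, so tally transcript detection separately. Test other organs before calling them negative.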